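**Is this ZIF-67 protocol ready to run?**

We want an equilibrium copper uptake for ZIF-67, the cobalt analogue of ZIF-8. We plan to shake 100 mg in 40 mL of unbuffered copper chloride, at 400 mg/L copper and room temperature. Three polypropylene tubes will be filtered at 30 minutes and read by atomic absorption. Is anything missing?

**Best answer**

You are letting one early sample stand for the final state of a solid that may react with its surroundings. That is conservative only if uptake keeps climbing. When a material rebuilds itself during a test, the sites that first caught the solute can disappear, and whatever replaces them may hold less.

Your copper solution is mildly acidic, and I wouldn't count on ZIF-67 surviving it. If it sheds copper after you filter, you will have overstated its capacity, and all three tubes could agree on the wrong answer.

ZIF-8 can overshoot in this way, even with sorbent in excess, settling about 20–25% below its 30-minute uptake. Weak binding and framework collapse are probably responsible. Results differ among laboratories, and for ZIF-67 this is only a suspicion, so test it before treating an early value as a minimum.

Set up tubes for 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, plus 6 and 24 hours, and filter each promptly. Plot dissolved copper against time. A dip followed by a rise larger than the replicate scatter indicates release. Compare diffraction patterns of fresh and recovered powder to learn which solid you ended up measuring. Then calculate equilibrium uptake from several successive late points that agree, and list any earlier peak separately as transient.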